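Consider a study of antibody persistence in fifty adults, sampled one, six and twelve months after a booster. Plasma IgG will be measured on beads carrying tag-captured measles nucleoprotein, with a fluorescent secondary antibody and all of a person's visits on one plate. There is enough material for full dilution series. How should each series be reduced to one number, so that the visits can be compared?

Reducing a curve to a number means deciding which kinds of change to ignore. A curve can slide sideways or lose height, and its midpoint registers only the slide. If the whole response falls to a tenth, the half-maximal level falls with it and is crossed at the same place.

Here the customary midpoint would be a separately fitted EC50 for each visit. Yet plasma samples on these beads can have plateaus that are orders of magnitude apart. Why is not known, so we cannot predict how much of a person's waning will appear as lost height. Whatever does will be invisible to EC50, making the antibody look more durable than it is.

Choose a number that retains height, because the flat top of a plasma's curve can itself report antibody level. Run eight fourfold dilutions from 1/25, with antigen-free beads in every well and a titrated positive pool on every plate. Overlay the curves as measured. If the tops differ widely, subtract the empty-bead signal and calculate the area under each curve over an identical log-dilution range. Area can agree far better than EC50 with an independent quantitative assay, although the evidence is narrow enough that you should confirm this on a subset. Report the changes as semiquantitative, since half the area need not mean half the antibody.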